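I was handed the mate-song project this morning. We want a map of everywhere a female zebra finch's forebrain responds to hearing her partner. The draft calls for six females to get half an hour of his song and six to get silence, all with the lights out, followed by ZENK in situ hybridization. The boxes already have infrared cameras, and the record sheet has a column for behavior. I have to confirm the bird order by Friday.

Six playback birds probably won't be enough. Song can get half or more of them hopping even in the dark, and hopping induces ZENK in the anterior forebrain and beside the song nuclei. I could end up drawing movement areas on an auditory map. Filling in the behavior column achieves nothing unless it decides who enters the comparison.

First I'll film a pilot and find the fraction p that remain awake, silent and still. I need about 6/p birds, so I'll budget twelve or more for playback. The evidence for that loss rate is thin, and my pilot should overrule it.

Someone blind to treatment will count hops, steps and wing movements in both groups, covering the session and the previous hour. There is no validated cutoff, so I'll set one from resting controls before seeing any sections. It must apply to controls too, since their own rustling can activate auditory areas. I'll report exclusions, because I may be keeping the less responsive females.

The movers become a separate group, ideally alongside birds that move without playback. In serial sections I'll measure identifiable song nuclei, their auditory borders and neighboring movement areas separately, as they can be tens of micrometers apart.

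Next I'll plot each region against movement. Expression can saturate, so I'll try log(expression) = a + b × log(1 + movements) + c × playback. That separates the effects only if the groups overlap in movement. If a supposedly still bird shows induction in cerebellar lobule VI or anterior striatum, I'll rewatch her video.

A region goes on the hearing map when still listeners exceed still controls. Signal found only in movers is movement-associated, whether from motor commands or bodily feedback. I won't simply mask all movement areas, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to both.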